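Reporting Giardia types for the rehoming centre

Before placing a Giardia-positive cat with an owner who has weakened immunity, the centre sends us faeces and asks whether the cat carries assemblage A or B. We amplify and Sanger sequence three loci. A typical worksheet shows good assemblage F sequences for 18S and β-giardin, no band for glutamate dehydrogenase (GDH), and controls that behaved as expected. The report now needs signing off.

The empty GDH lane is the important result here. Each PCR has its own assemblage preferences, and in cats GDH may be the only one of these three to reveal B.

1. Write "F present, zoonotic status undetermined". Both successful assays often miss B in a co-infection, so their agreement and trace quality cannot clear the cat.
2. Repeat GDH on a fresh extract. It fails frequently, and failure says nothing about which assemblages are present.
3. If it fails again, try assemblage-specific PCRs or triose-phosphate isomerase. Resequencing the first two products would leave the same gap.
4. Include controls containing a little A or B DNA in excess F. Evidence for these preferences is limited, and our primers may behave differently.
5. Amend the status to "yes" for any reliable A or B, since two F results cannot outvote it. Repeat unexpected findings to check for contamination, and note that carriage does not prove transmission.
6. Amend it to "none detected" only after assays that detect both minority controls have worked on this cat's DNA. Otherwise, the original wording stands.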